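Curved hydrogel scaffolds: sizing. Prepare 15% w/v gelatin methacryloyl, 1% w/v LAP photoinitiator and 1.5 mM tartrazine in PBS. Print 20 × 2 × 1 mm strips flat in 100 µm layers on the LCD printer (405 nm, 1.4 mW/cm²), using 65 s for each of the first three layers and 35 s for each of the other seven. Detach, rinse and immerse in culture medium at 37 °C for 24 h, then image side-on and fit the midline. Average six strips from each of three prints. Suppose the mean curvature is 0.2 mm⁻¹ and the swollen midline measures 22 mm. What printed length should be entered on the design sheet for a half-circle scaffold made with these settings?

Sizing an arc from a measured curvature comes from the treatment of elastic layered beams, such as bimetal strips. It assumes a slender, solid strip whose strain mismatch varies through its thickness but stays uniform along its length. Crosslinked gelatin methacryloyl fits reasonably well: its covalent network survives at 37 °C, a 1 mm section should be near swelling equilibrium by 24 h, and buoyancy supports most of its weight. Unlike metal, it lengthens appreciably, here by 22/20, or 1.10.

Light curing each new layer could also crosslink earlier ones, so the real gradient may differ from the programmed one. Tartrazine limits that penetration, and any remaining effect is already included in the measured curvature. It would alter the sizing only if it changed with strip length, which is unlikely with identical layers and exposures.

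Shortening could also increase the influence of the ends. These effects extend roughly a millimetre or two, while the new strip remains about seven times longer than it is wide, so the mean curvature should barely change. The calibration strip spans 4.4 radians, about 252°, so its ends were not touching and restricting the bend.

The calibration therefore transfers. A curvature of 0.2 mm⁻¹ gives a midline radius of 5 mm, and a half-circle needs a swollen length of π × 5 = 15.7 mm. Dividing by 1.10 gives a printed length of 14.3 mm for the design sheet, with the width, thickness, exposures and swelling conditions unchanged.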